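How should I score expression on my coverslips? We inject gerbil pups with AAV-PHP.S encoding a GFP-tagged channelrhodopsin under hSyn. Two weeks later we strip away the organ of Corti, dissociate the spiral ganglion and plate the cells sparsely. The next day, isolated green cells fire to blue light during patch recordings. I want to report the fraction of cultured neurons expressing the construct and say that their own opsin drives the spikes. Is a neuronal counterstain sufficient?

Yes, use the counterstain and count as you normally would. Fix the coverslips, stain for GFP and a neuronal marker such as βIII-tubulin, and choose fields without looking at the green channel. Set the positivity threshold using cultures from uninjected animals. Divide double-positive cells by all marker-positive neurons, then summarise by animal or independent preparation.

There is a reason people hesitate with this vector. In an intact cochlea injected soon after birth, hSyn can drive expression in most inner hair cells as well as neurons. Illuminated hair cells might then excite the nerve synaptically, so one would examine thick sections that preserve the row together with its ganglion.

You removed the organ of Corti before plating and are recording from isolated cells. No hair cell remains connected to supply that input, and special sectioning would add nothing to this claim. Attributing the spikes to each neuron's own opsin is sound. Just describe your percentage as applying to neurons that survived culture, since dissociation loses cells.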